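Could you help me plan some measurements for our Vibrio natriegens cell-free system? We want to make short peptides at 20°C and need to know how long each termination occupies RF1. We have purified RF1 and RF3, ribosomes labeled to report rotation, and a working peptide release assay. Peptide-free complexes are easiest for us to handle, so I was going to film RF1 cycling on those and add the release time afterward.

Build the experiment around complexes that still hold peptidyl-tRNA. In E. coli, a first termination includes a slow activation before rotation, which RF3 does not speed up and rebinding skips. With very short peptides it takes about 30 s at 20°C, so a sum like yours can be tenfold low. I don't know whether your species shares this step, but you can find out.

1. Deliver labeled RF1 and saturating RF3 without ribosome recycling factor, so that each ribosome shows a first binding and then repeats.
2. Start with six-minute movies at 10 frames per second and dyes lasting near 300 s. Regulate the temperature tightly, since E. coli activation is nearly forty times faster at 30°C.
3. Average the binding-to-rotation times separately for first and repeat events. A difference far beyond your measured release time points to activation.
4. Add RF1's departure time after rotation to the first-event mean to get its occupancy.
5. Check this in bulk with excess termination complexes and saturating RF3. Active RF1 divided by the initial peptide release rate should give a similar time.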